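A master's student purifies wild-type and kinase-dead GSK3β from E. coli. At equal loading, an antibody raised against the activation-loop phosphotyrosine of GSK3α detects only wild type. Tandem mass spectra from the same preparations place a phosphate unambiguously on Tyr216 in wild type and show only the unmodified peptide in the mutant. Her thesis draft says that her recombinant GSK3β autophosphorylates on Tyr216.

**When does a blank kinase-dead lane leave the residue uncertain?**
It does so when the assignment rests on an antibody untested for site specificity. Dead kinase loses all autophosphorylation, so binding to other phosphotyrosines would give the same pattern.

**What identifies the residue here?**
The fragment spectra locate the phosphate on Tyr216 in her own preparation, independently of the antibody. Its absence from the inactive protein ties it to the kinase's activity.

**Should she change the sentence?**
No. She can keep it, citing the spectra and showing the blot alongside them.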